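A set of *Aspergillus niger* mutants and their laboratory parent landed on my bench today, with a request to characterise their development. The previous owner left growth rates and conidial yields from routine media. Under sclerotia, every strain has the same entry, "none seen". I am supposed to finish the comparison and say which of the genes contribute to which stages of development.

Ordinarily I would repeat the routine plates and write "no difference" or "not assessable", but that mistakes a limit of the medium for a limit of the fungus. I cannot see a loss until the parent makes sclerotia.

It should do so on malt extract agar with 1% (v/v) Triton X-100, so that is what I must pour. Spiking my minimal or complete plates would be easier, but neither supports induction. I'll spread 100 µL of 250 conidia/mL, giving about 25 per plate, and keep everything at 30°C under the same lighting. On day 6 I'll count sclerotia per well-separated colony, then look for latecomers on day 14.

Could a mutant simply be sensitive to detergent? I'll note its colony size on Triton, and keep detergent-free plates for growth, conidiation and any spontaneous sclerotia. The parent goes into each of three runs on the same medium batch. The evidence for this method is only qualitative, so my own parent counts must tell me how much variation to expect. My conclusions will concern Triton-induced sclerotia specifically.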